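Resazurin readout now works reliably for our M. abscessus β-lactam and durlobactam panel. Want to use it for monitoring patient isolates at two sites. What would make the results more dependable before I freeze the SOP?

Add 7H10 agar dilution for durlobactam alone, at 1 to 128 µg/mL, testing follow-up isolates beside baseline even when resazurin MICs are unchanged. Broth can miss acquired resistance, notably from PonA1 loss, though this is established only in laboratory strains and effects on combinations and outcomes are unknown.

Run a blinded exchange of about 20 to 30 isolates, covering rough, smooth, low-MIC and high-MIC strains. Test them at both sites on three days against visual CLSI microdilution, aiming for at least 90% agreement within one dilution. Compare agar results between sites too.

Fix the media, inoculum, temperature, dye concentration, addition time, reading window and endpoint, including how to score purple wells and haze on agar. Timing matters especially because imipenem decays quickly, so define acceptable growth and a rule for slow isolates. Specify whether durlobactam is at a fixed concentration or ratio, and include it alone, since it has its own activity.

Share single-use drug aliquots stored at −80°C, and run ATCC 19977 plus growth and sterility controls each time. Confirm fourfold shifts beside the patient's banked baseline, and report durlobactam and its combinations as investigational MICs, as they lack breakpoints.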